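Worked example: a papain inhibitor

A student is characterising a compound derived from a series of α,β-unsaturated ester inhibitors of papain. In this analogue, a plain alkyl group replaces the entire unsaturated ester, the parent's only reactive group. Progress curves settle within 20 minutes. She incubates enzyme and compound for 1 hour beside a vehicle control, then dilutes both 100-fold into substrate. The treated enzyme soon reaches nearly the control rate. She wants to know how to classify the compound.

A hasty verdict of "reversible" can mislabel a compound that has simply not had time to react. Mild Michael acceptors may silence an enzyme within minutes in a tight complex, yet take hours to attach permanently. Their progress curves flatten while dilution can still free the enzyme. For such compounds, one compares recovery after about 1 and 12 hours of preincubation, each against a control of the same age.

This analogue, however, has lost its electrophile. An alkyl group offers the catalytic cysteine nothing to attack, so there is no slow covalent step to wait for. The preincubation needed only to let binding settle, and an hour was enough. An overnight sample is unnecessary.

The student should therefore analyse the experiment as usual. She takes the final, linear rate of the diluted sample, vₛ, and calculates recovery as R = vₛ/v(control), using the vehicle sample incubated beside it. Because R is close to one, she reports reversible inhibition, stating the 1-hour preincubation and the 100-fold dilution.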